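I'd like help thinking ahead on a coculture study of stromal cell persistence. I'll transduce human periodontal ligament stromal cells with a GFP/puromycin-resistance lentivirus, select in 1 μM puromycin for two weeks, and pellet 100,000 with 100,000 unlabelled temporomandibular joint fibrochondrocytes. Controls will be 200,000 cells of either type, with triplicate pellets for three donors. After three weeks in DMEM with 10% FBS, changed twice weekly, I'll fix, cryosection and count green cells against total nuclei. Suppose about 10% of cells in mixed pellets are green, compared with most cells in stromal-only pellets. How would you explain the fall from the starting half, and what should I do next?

Let's put the ratio on the board first. We start with one stromal cell per fibrochondrocyte and finish with about one green cell per nine others. That is roughly a ninefold shift, somewhat less once we allow for stromal cells that were never visibly green.

Could the cells still be there but dark? Quiescence or promoter silencing can lower GFP, and we've removed selection. But we would need around three quarters of the labelled cells to drop below detection. Our stromal-only pellets have spent the same three weeks crowded together, probably dividing little, and been through the same fixation and sectioning, yet most remain green. Common constitutive promoters also stay active in resting cells. We'd need strong silencing specific to coculture, which is possible but an unlikely main explanation.

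Could the fibrochondrocytes simply have outgrown them? If all 100,000 stromal cells remained, we'd need roughly 700,000 to 900,000 fibrochondrocytes, or about three doublings. Growth in dense pellets is usually limited, even in serum, and that much should be obvious from pellet size and nuclear density. Dilution may contribute, but it probably won't account for everything.

So our likeliest reading is a real, preferential loss of stromal cells in the mixed pellets, probably through death or shedding, with some fibrochondrocyte growth. Next we should turn fractions into absolute numbers by sampling at about days 1, 3, 7, 14 and 21, measuring total DNA alongside green fractions from both the centre and edge. We can stain early pellets for cleaved caspase-3 or TUNEL together with GFP, use EdU to see which population divides, and check spent medium for shed cells. Quantitative PCR for the integrated GFP sequence in the same DNA gives us stromal numbers independently of expression.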